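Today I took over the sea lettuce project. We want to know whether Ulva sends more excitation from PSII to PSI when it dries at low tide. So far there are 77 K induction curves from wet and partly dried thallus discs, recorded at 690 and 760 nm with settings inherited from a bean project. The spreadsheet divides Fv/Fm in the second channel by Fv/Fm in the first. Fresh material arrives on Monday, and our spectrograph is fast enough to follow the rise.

That quotient equals the spillover fraction only if PSII emits nothing at 760 nm. In leaves, its smooth tail outlives the PSI band and provides roughly 10–20% of Fm there. If drying alters that contribution, I could mistake it for altered transfer. Above all, I must find Ulva's own cleanest wavelength. The familiar 750 nm rests on a few flowering plants, and algal PSI often emits further to the blue.

1. I will standardise the light history with 30 minutes of weak far-red before freezing. In leaves this induces State 1, which itself raises spillover, so both groups must get it.

2. On fresh replicate discs, I will collect the Fm spectrum and R = Fv/Fm at 690 nm and every 10 nm across 730–780 nm. If R is lowest at the blue end, I will extend the scan that way.

3. I will place the PSI channel at the bottom of the R curve, checking wet and dry material separately. PSII has much the higher Fv/Fm, so the bottom is where it contributes least.

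4. To get its residual share, I will write γ(λ) = (a + bλ)/Fm(λ) and fit R(λ) = γR690 + (1 − γ)RI by least squares for a, b and RI, the value for PSI alone. I will repeat this with a slightly curved, falling tail. In leaves I would expect γ to move by a few hundredths.

5. I will trust the fit only if it follows the trough, RI sits under every measured R, and γ stays within zero to R/R690. I will avoid a template from isolated PSII particles, whose shoulder suits leaves poorly.

6. Finally, I will compute S = (R/R690 − γ)/(1 − γ), alongside values for γ from 0 to 0.20. Intrinsic PSI fluorescence, Fm(1 − R/R690), needs no γ.

I am assuming that 690 nm is pure PSII, that neither photosystem's Fv/Fm varies with wavelength, and that intrinsic PSI emission holds steady during induction. If Ulva fails the fit checks, I will report S as poorly constrained.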